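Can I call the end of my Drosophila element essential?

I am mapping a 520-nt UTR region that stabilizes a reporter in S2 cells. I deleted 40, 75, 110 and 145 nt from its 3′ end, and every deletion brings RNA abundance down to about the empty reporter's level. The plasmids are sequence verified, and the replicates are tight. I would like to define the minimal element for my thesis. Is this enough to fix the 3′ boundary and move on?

Make deeper deletions that remove the whole terminal structure before you fix that boundary. Each cut leaves something behind, and a leftover piece of a dispensable domain may pair with the core and inactivate it. All four constructs could have this problem, however tight the replicates are.

1. Get a predicted or probed secondary structure and mark complete domains. Choosing endpoints outside stems is not enough.

2. Put several endpoints 5–10 nt apart just beyond the inner edge of each domain, and carry on through failures. If you have no convincing structure, start with a cut every 20–25 nt across the region.

3. Express activity as (construct − empty reporter)/(full length − empty reporter). Let the spread of your controls determine the cutoff.

4. Draw the provisional boundary at the shortest construct that works reproducibly, ideally alongside others that work. This matters most: if a 190-nt deletion is active, those 190 nt are dispensable in your reporter despite the four failures. Finish only when deeper cuts, including one removing the next entire domain, stay inactive.

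5. Map the 5′ side likewise and test both trims together, because the ends can be redundant. Confirm the mechanism by blocking the relevant decay pathway, which should raise the empty reporter but leave the protected one unchanged.

6. Now mutate inside the core. Pair each internal deletion with a scramble of the same length and with constructs that add the missing length back at either end. If these rescue activity, suspect length or spacing.

7. Try the core and the full region at another site in the reporter. A core can depend on its surroundings, so include flanking sequence when you move it.

Recovery is not guaranteed. Support for it is narrow, its frequency is unknown, and new junctions or altered spacing could be responsible instead of misfolding. If your deeper deletions all fail too, report the boundary you have now.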